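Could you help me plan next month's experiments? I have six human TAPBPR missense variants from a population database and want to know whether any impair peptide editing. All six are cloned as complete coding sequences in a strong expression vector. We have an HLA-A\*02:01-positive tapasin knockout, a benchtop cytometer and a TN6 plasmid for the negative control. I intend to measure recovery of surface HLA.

Transfecting complete coding sequences is routine, but it could make damaging variants look harmless. Natively anchored TN6 restores HLA-A\*02:01 without binding folded MHC-I, probably by assisting newly made chains.

First, reclone your variants, wild type and TN6 as luminal domains carrying the HLA-G transmembrane anchor, allowing surface delivery. Next, test both controls in both formats, since this behavior is documented in only one line. Proceed if TN6 alone loses rescue after the swap. Finally, divide each variant's gain over empty vector by the wild-type fusion's gain, checking total and surface TAPBPR alongside.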